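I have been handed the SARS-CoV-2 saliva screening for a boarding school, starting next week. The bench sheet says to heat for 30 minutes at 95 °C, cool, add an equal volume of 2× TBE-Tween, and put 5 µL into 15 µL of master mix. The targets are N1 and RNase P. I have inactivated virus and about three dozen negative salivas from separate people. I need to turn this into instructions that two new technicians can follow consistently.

The sheet says nothing about what happens between buffering and loading, and any well-trained technician will fill that gap with a vortex. With no extraction, that would send salivary debris into the wells, where it can delay N1 beyond the cutoff. I will write: "Mix when adding buffer. Leave upright for five minutes minimum. Sample the top liquid only. If disturbed, wait again."

I should not take this on trust, as the support is modest and other labs' experience is divided. I will spike my negatives individually, before heating, at around a million copies per mL, then load replicates both vortexed and rested. Detection rates and observed minus expected Ct will tell me whether it helps with our reagents.

What about the negatives that remain? Resting will not rescue every tube, and RNase P can look healthy when N1 has been lost. I cannot pick those tubes out by eye either. For doubtful results I will run a spiked aliquot, and a failed spike or a pupil with symptoms will mean extraction or a swab.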